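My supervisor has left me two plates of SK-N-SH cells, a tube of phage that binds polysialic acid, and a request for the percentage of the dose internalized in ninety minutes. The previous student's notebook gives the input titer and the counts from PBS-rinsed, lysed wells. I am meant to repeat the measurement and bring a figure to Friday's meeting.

Above all, I must soak the cells in excess soluble polysialic acid before lysing them. That means 1 mg/mL in medium, at 37 °C, for three rounds of five minutes, renewed each time. With its binding sites filled, external phage should leave in the five PBS washes that follow. The notebook's plain rinses would have left it there to be scored as uptake.

Killing it sounds simpler, but the capsid is likely to outlast my cells. Acid risks misshapen cells that still carry phage, and even proteinase K leaves survivors.

I also need twin wells that go through stripping, harvesting and washing but are never lysed. They tell me what remains accessible outside. Friday's figure will be 100 × (lysed PFU − unlysed PFU) ÷ input PFU. If the twins give more than a small share of the lysate count, I'll raise the competitor concentration and try again.

The case against acid is only qualitative, and my own strip needs checking too. I'll inspect cell shape and include wells loaded at 4 °C, which ought to end at background.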